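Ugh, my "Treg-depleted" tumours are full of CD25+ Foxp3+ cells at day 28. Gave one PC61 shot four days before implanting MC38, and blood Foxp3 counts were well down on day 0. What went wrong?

Most likely the Tregs came back. One PC61 dose depletes only partially, and as it clears over a few weeks, survivors expand and accumulate in the tumour. Your day 0 Foxp3 drop suggests the antibody worked.

PC61 also depletes poorly inside tumours, because this rat IgG1 engages the inhibitory Fc receptor there. To separate rebound from poor local depletion, compare blood and tumour at days 7 to 10 and day 21, counting Foxp3+ cells per gram against isotype. Don't rely on CD25, which residual PC61 can mask.

For rebound, try 250 µg intraperitoneally weekly, though this can also hit activated CD25+ effectors. If tumour Tregs never fall, use a mouse IgG2a anti-CD25. Foxp3-DTR mice are the fallback, with short depletion windows to limit autoimmunity.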